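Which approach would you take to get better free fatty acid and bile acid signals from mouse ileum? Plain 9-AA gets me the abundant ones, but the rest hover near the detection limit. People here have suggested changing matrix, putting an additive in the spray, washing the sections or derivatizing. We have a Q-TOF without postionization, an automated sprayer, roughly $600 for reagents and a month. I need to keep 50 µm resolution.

I'd change matrix first, since that can help both classes while preserving 50 µm resolution.

1. Compare 9-AA on adjacent sections with NEDC (7 mg/mL, 70% methanol) and 1,5-diaminonaphthalene (5 mg/mL, 70% acetonitrile), sprayed fairly dry. Make the latter fresh and handle it as a suspected carcinogen.

2. Judge signal against background using spotted deuterated standards and a matrix blank, since palmitate and stearate are common contaminants.

3. If fatty acids remain weak, try two 5 second dips in cold 50 mM ammonium formate. Keep bile acid sections unwashed, because they leach.

4. Reserve the last two weeks and half the budget for derivatization if needed. DMPI with HATU boosts carboxylic acids in positive mode, but misses taurine conjugates and risks spreading.

I'd skip additives, whose gains are less predictable.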